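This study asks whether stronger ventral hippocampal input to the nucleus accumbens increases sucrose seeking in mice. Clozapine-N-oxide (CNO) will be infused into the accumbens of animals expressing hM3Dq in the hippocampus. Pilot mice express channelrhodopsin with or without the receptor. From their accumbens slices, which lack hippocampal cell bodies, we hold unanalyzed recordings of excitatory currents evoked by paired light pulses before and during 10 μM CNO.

The primary analysis will establish whether transmission rises or falls. Activating hM3Dq on terminals can suppress release even though it excites cell bodies, so the planned infusion could partly inhibit the pathway. Evidence for suppression is limited, concerns rat prefrontal input to the amygdala, and is not consistent across laboratories. We will therefore assume neither a direction nor a size for this mouse synapse.

For each cell, we will average the first current over five stable baseline minutes and over the final five minutes of drug. Percentage change will be 100 × (CNO − baseline)/baseline, assessed with a two-sided test that accounts for cells sharing a mouse.

We will also divide the second current by the first. A rise in this ratio alongside a smaller first current will suggest reduced release. Neither measure should change in mice lacking the receptor. Drug-free ratios will be compared between groups to look for an effect of expression itself.

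Sucrose testing will proceed as an activation experiment only if transmission increases. Otherwise, we will validate optogenetic terminal stimulation as a replacement.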